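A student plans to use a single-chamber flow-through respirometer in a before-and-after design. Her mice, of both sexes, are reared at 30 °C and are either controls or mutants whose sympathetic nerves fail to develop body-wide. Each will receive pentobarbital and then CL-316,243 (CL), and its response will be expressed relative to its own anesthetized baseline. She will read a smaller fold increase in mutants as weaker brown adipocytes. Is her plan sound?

A hasty result could assign a defect to healthy brown adipocytes, because such mutants can respond poorly under pentobarbital even when their tissue respiration and UCP1 are normal.

1. Does using each mouse as its own baseline protect her?

It does not. The rise after CL is itself what can be blunted, and much of that deficit depends on anesthesia. Neither dividing by baseline nor changing the respirometer removes it. The heart and lungs might fail to meet oxygen demand, or anesthesia might expose a problem with insulin secretion, but neither explanation is established.

2. How should she collect and analyze the whole-animal data?

Above all, the mice should be awake. She should connect her analyzer to an individual metabolic cage held at 33 °C, let each mouse acclimate for 90 minutes, inject saline, and follow with CL at 1 mg/kg. Starting the clock at saline, she should average CL-induced energy expenditure over minutes 40–180. She should then fit an ANCOVA with genotype, sex and body weight and compare genotypes separately in females and males. Most of the gap can vanish, though some may persist in males. The price is noise from activity and handling. She should also view the entire curve, since an early window penalizes a mouse that is merely slow.

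3. What would justify blaming the adipocytes?

She needs evidence from the cells, because even awake responses depend on delivery of drug, oxygen and fuel. She can digest brown fat with 2 mg/mL type 1 collagenase, record basal oxygen consumption, and add CL to 1.25 µM, oligomycin to 1 µM and FCCP to 10 µM in turn. Genotypes should run side by side, then again in swapped chambers. Depot mass and thermogenic proteins are also needed, as basal-normalized rates miss total capacity. She should revise the plan and claim weaker adipocytes only if the cells respond poorly too.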